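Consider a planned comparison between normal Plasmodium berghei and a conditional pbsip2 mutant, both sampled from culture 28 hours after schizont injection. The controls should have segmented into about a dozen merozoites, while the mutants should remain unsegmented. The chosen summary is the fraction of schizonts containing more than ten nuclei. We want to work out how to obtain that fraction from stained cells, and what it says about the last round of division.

Countable objects arise through two events: chromosome sets separate inside an intact envelope, and the nucleus then divides.

Let a schizont have N nuclei holding an average of k separated sets. Assuming that Hoechst resolves each set, the focus count is F = kN. Let Giemsa reveal a fraction d of the nuclei, giving G = dN. Then F/G = k/d.

In segmented controls, k = 1, so the counts should match, and a mismatch calls for corrected scoring. In arrested cells, k is unknown. A hypothetical cell with F = 12 and G = 6 could contain six nuclei with two sets each, or twelve nuclei merged in pairs on the smear. The biology makes sharing likelier, but the ratio cannot prove it, particularly as preparation and imaging also differ.

The consequence is large, because over a third of these mutants can have F above ten while only a few percent have G above ten. Neither fraction can simply be assigned to N.

We therefore score F and G blind in identical bins, report each against its control, and determine N with an envelope marker or electron microscopy before declaring that the last division failed or finished.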